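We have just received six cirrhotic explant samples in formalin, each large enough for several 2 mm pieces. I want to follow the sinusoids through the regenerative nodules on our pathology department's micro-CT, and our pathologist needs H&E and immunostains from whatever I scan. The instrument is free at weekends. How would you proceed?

Spend one weekend scanning a narrow, unstained paraffin core with drift correction and phase retrieval. Wax can reveal cells, but liver contrast may be weak and laboratories' experiences differ, so verify against that core's histology.

If sinusoids are untraceable, freeze-dry fixed, unstained pieces, since air gives stronger contrast. The order is acetic acid, PBS, ultrapure water, ethanol, snap-freezing and lyophilisation. After scanning dry, rehydrate and embed for your pathologist's stains.

Nodular architecture should mostly hold, although pieces can shrink to roughly 30% by volume. Validation is sparse, so measure shrinkage and test each antibody against conventional controls.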